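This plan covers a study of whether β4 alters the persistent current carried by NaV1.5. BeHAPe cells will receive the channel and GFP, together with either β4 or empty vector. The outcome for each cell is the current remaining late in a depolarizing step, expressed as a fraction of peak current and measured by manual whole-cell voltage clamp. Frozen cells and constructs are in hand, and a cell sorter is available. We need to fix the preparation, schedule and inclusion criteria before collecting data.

Most people would begin with the HEK293 routine of triturating cells in fresh medium. In BeHAPe cells, fresh medium and shear each provoke membrane blebs that can make gigaohm seals impossible, and restoring beta subunits is no remedy. Conditioned medium and gentle dispersal are therefore our priorities in both groups.

1. More than a week ahead, grow cells to confluence in IMDM with 10% serum and maintain them for one more week. Filter this conditioned medium at 0.22 µm and store it at 4°C.
2. Sort the larger, spontaneously arising diploid cells by forward and side scatter. Omit Hoechst, which is toxic to them.
3. Reverse-transfect, expecting roughly 30% green cells.
4. After 24 hours, detach with Versene, then wash and resuspend in conditioned medium.
5. Pass the suspension at once through 10 µm nylon mesh, keeping pipetting gentle and minimal. Ordinary strainers let clusters through.
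6. Plate in conditioned medium on several 35 mm tissue-culture plastic dishes, trying dilutions that leave cells isolated overnight. Coverslips would need a pilot.
7. Record 12–16 hours after replating, or 24 at most, within 36–48 hours of transfection.
8. Change one dish at a time to bath solution. Complete sealing, stabilization and recording in about 30 minutes, even if that allows only one cell.
9. Patch smooth cells of similar brightness with 1.5–2 MΩ pipettes. Include those with 5–10 pF capacitance, 1–12 nA peak current, access resistance below 6 MΩ and compensation above 90%.

We will compare late-to-peak ratios between groups. Selection on expression rules out using current density to measure trafficking.

Widespread blebbing will prompt a review of medium, pipetting and time in the bath. The procedure gives only partial relief and rests on qualitative reports from a single laboratory, with no reported comparison against trypsin or same-day plating. We will estimate the number of recording days from a pilot.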